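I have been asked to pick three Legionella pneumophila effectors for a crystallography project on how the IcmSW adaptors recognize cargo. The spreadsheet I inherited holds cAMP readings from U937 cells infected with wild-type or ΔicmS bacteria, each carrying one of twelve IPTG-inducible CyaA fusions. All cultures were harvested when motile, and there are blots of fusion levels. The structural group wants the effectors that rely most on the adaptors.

I can't rank these yet. Motile cultures are post-exponential, and by then ClpAP is degrading the coupling protein DotL in ΔicmS cells. Even adaptor-independent cargo is exported poorly, so I could nominate a protein that has no need of IcmSW. Matched cultures and fusion blots don't help, because only the mutant loses DotL.

I'll repeat the assays earlier in growth, when Dot/Icm already works. Hourly DotL blots will show how long the mutant keeps wild-type levels. I'll add IPTG in early exponential phase, induce for about 2.5 hours, and collect both strains in late exponential phase, ahead of the decline. Then I'll infect with equal numbers of washed bacteria and read cAMP after an hour.

Each score will be (mutant − background) / (wild type − background), with a secretion-deficient strain as background. Provided RalF scores near one and SdeA far lower, I'll shortlist the lowest-scoring candidates with comparable expression in both strains. I don't know how biased the spreadsheet is, but running RalF at both phases will give me an estimate.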